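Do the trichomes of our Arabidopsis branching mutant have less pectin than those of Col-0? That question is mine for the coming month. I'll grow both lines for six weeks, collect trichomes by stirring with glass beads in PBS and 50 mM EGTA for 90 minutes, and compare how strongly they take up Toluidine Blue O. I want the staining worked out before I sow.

A five-minute stain could leave even my control pale. To the eye, most stirred Col-0 trichomes have little color by then, unlike most vortexed ones, yet both are pinkish purple after an hour. I'll therefore start from an hour, with separate Ruthenium Red aliquots to confirm pectin.

For each line, I'll vortex half the stirred preparation with beads for 3 × 30 seconds and stain both halves for 5 and 60 minutes. That will reveal whether handling changes the staining. Then I'll try 5, 30, 60 and 120 minutes, looking for a time when both lines have plateaued.

Is this certain to give a fair comparison? No. The hour works for Col-0, but the mutant's timing is unknown, and I can't assume that plateau intensities are comparable. Ruthenium Red could also miss a modest reduction.

I'll image at a shared plateau if there is one, and treat any remaining difference as a reason to measure pectin chemically. I won't call the mutant deficient because it starts out pale.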